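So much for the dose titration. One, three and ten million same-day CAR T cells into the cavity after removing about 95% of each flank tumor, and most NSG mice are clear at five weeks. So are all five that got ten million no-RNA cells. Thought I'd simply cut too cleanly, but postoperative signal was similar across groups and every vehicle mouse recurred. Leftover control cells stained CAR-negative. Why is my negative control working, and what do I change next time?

Human T cells placed on a small flank remnant can clear it without a CAR, and unexpanded cells can do so in most mice, leaving five-week remission almost no room to show a dose response. Measure earlier: an mRNA CAR acts around days two to eight, while control regression tends to start afterward.

The mechanism is unsettled. Donor T cells retain their native receptors and can recognize the tumor's mismatched HLA, and ten million on a small remnant is an enormous effector ratio. Another plausible contributor is NK-like killing by strongly activated cells, particularly after high IL-2 expansion. Your postoperative imaging and vehicle recurrences argue against surgical cure, and the negative stain makes a mix-up unlikely, provided you stained before CAR expression would have faded.

I would proceed in this order:

1. Revisit any early images. A drop within days in CAR mice, against a later decline in controls, would support early CAR killing and might recover a dose response.

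2. Coculture control cells with tumor at ratios from 1:1 to 10:1, reading at one day and five to seven days, with and without HLA class I blockade. Inhibition supports alloreactivity. Rapid killing despite blockade suggests NK-like activity, so check CD56, reduce IL-2, and rest the cells longer after bead removal. Screen two or three other donors alongside, though cells that barely kill in culture can still cure mice.

3. If your cells are unexpanded, consider about five days of expansion, which may reduce background clearance and GVHD. Pilot control cells at 0.3, one and three million against vehicle, with about five mice each. Find the highest dose at which nearly all tumors recur, and bank that donor's batch. Include a CAR arm to confirm the early window with your cells and a single dose.

4. Titrate CAR cells downward from there, perhaps 0.1, 0.3 and one million, with same-donor mock-electroporated controls at every dose and an irrelevant-CAR arm. Randomize on postoperative signal, and image every two days through day eight and then weekly. Make early change in log flux the primary endpoint, with remission and time to recurrence secondary.

5. If controls still cure and you need a late readout, try knocking out TRAC in both products and depleting residual CD3-positive cells. Leaving a slightly larger, standardized remnant is simpler, but stay near 90% removal, since leaving a quarter of the tumor can defeat the CAR cells too.

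Your one million group may reflect real CAR activity, but it needs a dose-matched control to show that. Meanwhile, watch the surviving mice for weight and fur loss, since xenogeneic GVHD often emerges around now.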